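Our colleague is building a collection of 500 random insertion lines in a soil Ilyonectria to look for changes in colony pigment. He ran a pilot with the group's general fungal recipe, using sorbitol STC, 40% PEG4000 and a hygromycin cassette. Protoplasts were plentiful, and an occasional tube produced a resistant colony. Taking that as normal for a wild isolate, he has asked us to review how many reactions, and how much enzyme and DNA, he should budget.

Repeat the pilot with mannitol in both the STC and the PEG solution before ordering anything. The budget depends on yield per tube, and sorbitol can depress that yield by tens of times in Ilyonectria. Scaling up now could mean hundreds of needless reactions.

He should warm 20 g mannitol, 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl (pH 8.0) in water, bring it to 100 mL, and use this to prepare 40% PEG4000. The solution needs watching for crystals but is worth the trouble.

Because this preference is known from very few isolates, the new pilot should set mannitol beside sorbitol and sucrose, each at 20%, 40% and 60% PEG, with three tubes apiece and the same protoplasts, DNA and plates. A quicker regeneration assay cannot substitute, as it may favour a sugar that hardly transforms.

He can then take the most productive condition and calculate reactions needed as 500 / (mean resistant colonies per reaction × fraction confirmed by PCR after six subcultures). Enzyme and DNA orders follow from that number.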